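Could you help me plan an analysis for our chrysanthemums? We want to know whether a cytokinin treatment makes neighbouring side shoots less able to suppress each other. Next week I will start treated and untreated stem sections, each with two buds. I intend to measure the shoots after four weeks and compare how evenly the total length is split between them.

Measure both shoots daily, because an even split can also arise when a dominant shoot stops and its suppressed neighbour catches up. Some Arabidopsis lines do this, and you will need to check whether chrysanthemum does. Draw each section's upper length against its lower length, linking consecutive days. Count diagonal tracks (growing together), tracks along an axis (dominance), and tracks bending sharply from an axis toward the diagonal (taking turns). Compare those frequencies between treatments. A longer-to-total ratio near 0.5 supports weaker suppression only where the shoots grew at the same time.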